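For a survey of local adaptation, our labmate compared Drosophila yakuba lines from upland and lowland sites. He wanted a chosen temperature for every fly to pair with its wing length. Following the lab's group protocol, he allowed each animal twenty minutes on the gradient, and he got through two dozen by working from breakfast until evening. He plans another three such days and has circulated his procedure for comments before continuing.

The wait is probably far longer than needed. Laboratory fruit flies tested singly settle within about three minutes, and one reading at that point closely matches a later one. His all-day sessions risk adding the daily rise in preference to the differences between individuals.

Evidence is sparse and may not transfer to this species, so he should compare 3, 10 and 20 minutes, with about a dozen flies each. If drift is negligible, he should take one reading at three minutes, alternating upland and lowland flies. Each day's two dozen then fits into two mid-afternoon hours.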